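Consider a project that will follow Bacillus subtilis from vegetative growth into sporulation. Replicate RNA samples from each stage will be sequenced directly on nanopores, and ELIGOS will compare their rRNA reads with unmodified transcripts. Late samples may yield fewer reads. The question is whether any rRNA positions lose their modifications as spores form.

ELIGOS calls a site when native reads show enough excess basecalling error. A call therefore needs both a modification and its detection. Ignoring false positives, let d be the chance of detecting a modified site at the available depth. Then:

P(no call | modified) = 1 − d

P(no call | unmodified) = 1

A blank thus favours loss by a factor of 1/(1 − d), and tells us nothing when d is near zero.

Such sites exist. With RNA002 and Guppy, ELIGOS misses m6A1618 while calling m6A2030 in the 23S rRNA of one wild-type E. coli strain, and perhaps others. Since the chemistry is identical, d must be judged site by site. Findings also vary among labs, so it must be judged in your own Bacillus.

The procedure follows. Process both stages alike, and require at least 20 sporulation reads at the site. Downsample every vegetative replicate to that count and test each separately against the unmodified control. Examine 10 nucleotides each way for offset or borrowed signal.

Where every replicate gives a call that no neighbour explains, send a sporulation blank for independent confirmation as a candidate loss. Record all other blanks as undetermined.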